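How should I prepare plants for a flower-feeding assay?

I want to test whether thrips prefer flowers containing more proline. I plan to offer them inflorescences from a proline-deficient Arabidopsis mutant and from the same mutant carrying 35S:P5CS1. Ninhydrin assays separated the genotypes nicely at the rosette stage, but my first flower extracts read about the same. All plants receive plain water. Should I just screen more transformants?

Best answer: Try mild salt before replacing your lines. P5CS driven by 35S can apparently be silenced around flowering, and new transformants may do the same. At present, your insects would be choosing between equally proline-poor flowers.

Dissolve 5.84 g of NaCl per liter to make 100 mM, and water with it twice a week from the start of flowering through your last harvest. Grow transgenics, untransformed mutants and wild type both with and without it. Measure free proline in at least three inflorescence samples from each group, using flowers that developed under treatment. Proceed only if salted transgenics are well above salted mutants and near unstressed wild type. Check that salted wild-type pollen looks normal, and reduce the dose if it does not.

Offer the thrips salted transgenics against salted mutants, because salt changes the plant's own metabolism and could affect feeding itself.

This regime rests on one group's pollen work, and neither its mechanism nor the best dose is established, so confirm the proline difference in each batch.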